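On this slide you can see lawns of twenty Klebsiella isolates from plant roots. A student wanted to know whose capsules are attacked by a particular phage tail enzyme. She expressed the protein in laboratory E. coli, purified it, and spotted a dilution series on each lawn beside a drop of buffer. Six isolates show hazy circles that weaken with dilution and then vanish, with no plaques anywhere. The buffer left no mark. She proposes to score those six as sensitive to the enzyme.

Compare each circle with its buffer control, and score the isolate as sensitive if the haze appears only with the enzyme and weakens with dose. That is what she has done, and she is right.

Now, you may remember that this same appearance calls for caution when we spot live phage. There, a hazy zone without plaques leaves us unable to say whether the isolate is a host. The phage could be making progeny without spreading visibly through the agar, so we check whether its titre climbs in liquid culture before we decide.

But think about what was in her pipette. It was purified protein, which has no genome and cannot reproduce. There is no hidden multiplication to uncover, and there is no phage titre to follow. An enzyme that strips capsule while leaving the cells alive should give exactly these fading circles.

So she should carry on in the ordinary way. She records the lowest concentration giving a visible zone on each isolate, confirms it on fresh lawns, and reports six isolates as sensitive at the concentrations tested.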